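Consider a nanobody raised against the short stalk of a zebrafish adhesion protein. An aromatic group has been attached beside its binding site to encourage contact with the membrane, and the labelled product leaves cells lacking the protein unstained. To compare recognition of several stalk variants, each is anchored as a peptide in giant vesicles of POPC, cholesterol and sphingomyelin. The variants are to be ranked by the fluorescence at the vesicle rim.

Build about 3 mol% DSPE-PEG2000 into the vesicles before ranking anything. To set the amount, test 0–5 mol% without peptide and keep the lowest level at which the conjugate matches unmodified nanobody background. Uncoated membranes can capture aromatic groups directly, aided by cholesterol, so even an unrecognised variant may look positive. Cells are probably shielded by their glycocalyx, which the PEG replaces. Because this approach rests on work with a single Fab, confirm that your coated vesicles light up only when they carry an intact epitope.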